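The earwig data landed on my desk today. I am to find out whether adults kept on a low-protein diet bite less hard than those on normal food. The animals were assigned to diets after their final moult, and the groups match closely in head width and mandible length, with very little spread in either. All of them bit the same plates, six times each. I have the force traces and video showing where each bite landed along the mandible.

A hasty comparison of raw readings could mistake contact position for strength, since bites nearer the hinge register higher. I'll correct for sensor alignment and multiply by contact out-lever over tip out-lever.

Does gape need modelling too? It would if sizes differed, because the optimal angle can move with size and would need estimating class by class. These earwigs have matching heads and jaws on identical plates, so that problem is absent. I'll take each animal's best standardised bite and compare diets at this gape with an ordinary two-sample test.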